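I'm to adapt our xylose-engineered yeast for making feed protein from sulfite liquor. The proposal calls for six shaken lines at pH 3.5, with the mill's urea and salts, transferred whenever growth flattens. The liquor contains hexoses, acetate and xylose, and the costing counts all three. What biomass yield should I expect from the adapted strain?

That costing predicts output from fuel alone, although everything else comes from a bare recipe. Cells stop at whichever requirement runs out first. Fly cells overproducing the protein Hedgehog can leave much of it unfinished because their medium supplies too little cholesterol, and so look like poor secretors.

My equivalent of cholesterol is unknown, and nutrition is only the probable explanation, but mineral-fed cultures can plateau early in this liquor. Xylose comes last in the feeding order, so months of transfers might never select for using it. I should expect a tolerant strain whose yield may fall well short, and feeding it better afterwards needn't repair that.

I'll therefore enrich during evolution, because some lines grown dense on yeast extract later consume xylose with just urea and minerals. Four lines will get 10 g/L extract, and all six will restart at OD600 0.1 or less. Then I'll test isolates from each in concentrated liquor with the mill's supplements, and choose on final biomass and leftover xylose.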